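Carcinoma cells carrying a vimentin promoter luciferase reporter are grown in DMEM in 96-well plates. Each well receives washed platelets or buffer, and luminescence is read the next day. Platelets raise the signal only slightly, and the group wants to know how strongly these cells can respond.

The signal reflects both cell responsiveness and the stimulus platelets deliver. DMEM's 1.8 mM calcium probably activates platelets before they arrive, so dim wells need not mean unresponsive cells. It follows that binding most of that calcium could help. EGTA binds it one to one, giving a starting dose near 2 mM, added immediately before platelets. Exceeding 3 mM can nearly erase induction. Evidence is thin, so titrate from 0 to 3.5 mM, choosing the strongest platelet response that leaves attachment, buffer wells and TGF-β controls unchanged.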